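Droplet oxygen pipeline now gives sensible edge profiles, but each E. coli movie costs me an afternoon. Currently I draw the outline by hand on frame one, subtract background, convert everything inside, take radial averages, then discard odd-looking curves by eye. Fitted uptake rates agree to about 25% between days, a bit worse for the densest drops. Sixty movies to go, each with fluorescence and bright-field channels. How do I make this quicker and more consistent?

Batch the movies with one Python or Fiji script, and stop converting everything inside the outline. In dense drops, E. coli in the anoxic centre stop swimming and settle. Imaged from below, that layer dims the dye and mimics oxygen, which may explain your odd curves.

- Segment every bright-field frame (threshold, fill holes, keep the largest object), since drops drift and shrink.
- Mask any dense core with a second bright-field threshold, also every frame, and label it inferred anoxic. Well-mixed density standards won't reliably correct it.
- Subtract background, flat-field, and take median intensities by distance from the edge, which tolerates noncircular drops. Convert to oxygen afterwards to reduce noise bias.
- Convert and fit only the motile shell, or the whole drop if there's no core.
- Reject by fixed, logged rules, such as drop area changing over 10% or opposite sectors disagreeing.

Tune on five movies you've already analysed, including dense ones, checking that oxygen nears zero at the core boundary. Then freeze the settings and run everything, saving an outline and fit overlay for each. If the 25% persists, check daily calibration, temperature and cell density, though some will be biological.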